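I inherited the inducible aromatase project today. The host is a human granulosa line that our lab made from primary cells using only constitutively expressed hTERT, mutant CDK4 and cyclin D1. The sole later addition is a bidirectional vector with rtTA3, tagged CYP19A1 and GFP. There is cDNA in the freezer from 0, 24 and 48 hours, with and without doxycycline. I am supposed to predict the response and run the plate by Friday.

Could anything in these cells turn the promoter on before I add drug? That happens in lines such as HGrC1, where Tet-Off immortalization left tTA behind to bind the same operators as rtTA3. Ours is also an immortalized granulosa line, but its three immortalizing genes are constitutive, and nobody introduced tTA. The concern does not apply, and I have no reason to order an extra reporter or change switches.

My prediction is therefore the ordinary one, with little transcript at the start and something like 10-100 times more after doxycycline.

I'll use one primer in the tag, since granulosa cells can make their own aromatase. For every sample I'll take transgene Ct minus reference Ct as ΔCt. At each time point, induction will be 2^(untreated ΔCt − treated ΔCt). I'll keep the ΔCt values beside the ratios so that the baseline is visible.

Provided untreated expression is a small fraction of treated expression, those wells count as uninduced. I can set up the plate tomorrow.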